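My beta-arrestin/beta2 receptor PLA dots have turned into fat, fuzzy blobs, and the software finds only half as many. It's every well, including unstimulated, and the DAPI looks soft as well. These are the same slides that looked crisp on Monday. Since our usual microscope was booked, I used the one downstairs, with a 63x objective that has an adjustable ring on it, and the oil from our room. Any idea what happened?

This is almost certainly optical, most likely spherical aberration from the wrong ring setting or immersion medium. Soft DAPI on previously crisp slides points to the microscope, and blurred dots merge or fall below threshold, which explains the count.

Read the objective barrel first. Many 63x lenses with a ring are made for water or glycerol, so if it says W or Glyc, stop using oil and ask the facility manager to help clean it. If it says Oil, clean the lens and coverslip and use the downstairs oil, because mixing oils can smear the image.

Then look at the ring. Numbers around 0.14 to 0.19 indicate a coverslip correction collar. Start at 0.17 for a #1.5 coverslip, at the room temperature mark if there is one, and make small turns, refocusing on one dot until it is smallest and brightest and blurs similarly above and below focus. Numbers around 0.6 to 1.4 indicate an iris, which should be fully open. Immersion symbols should match your medium.

If it's still soft, check for bubbles and, on a confocal, set the pinhole to one Airy unit. One slide back on your usual microscope will confirm the samples are fine. Keep them cold and dark, discard today's counts, and image the whole comparison on one instrument.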